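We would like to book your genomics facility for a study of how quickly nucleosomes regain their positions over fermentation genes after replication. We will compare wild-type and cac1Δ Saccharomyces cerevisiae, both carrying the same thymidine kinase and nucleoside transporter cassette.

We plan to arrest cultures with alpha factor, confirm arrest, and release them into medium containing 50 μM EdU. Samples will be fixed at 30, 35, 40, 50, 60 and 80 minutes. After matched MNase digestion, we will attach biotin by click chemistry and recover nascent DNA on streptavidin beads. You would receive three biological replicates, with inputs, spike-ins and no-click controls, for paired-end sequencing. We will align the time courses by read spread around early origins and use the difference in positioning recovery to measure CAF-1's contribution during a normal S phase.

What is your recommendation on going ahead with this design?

With EdU present from release onward, the beads will collect everything replicated up to fixation. A gene sampled at 50 minutes could therefore include copies made two minutes earlier and copies made twenty minutes earlier. That blurring might be tolerable if the mixture of ages were the same in both strains, so I need to consider whether it would be.

The shared cassette makes unequal labeling capacity unlikely. Loss of Cac1 can weaken mating-type silencing and with it the alpha factor response, but you are confirming arrest. A simple delay in entering S phase does not trouble me either, since aligning on early origins should correct it.

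What that alignment cannot correct is a divergence later in S phase. Your fermentation genes lie at various distances from origins, and some, such as the subtelomeric MAL genes, are likely to replicate late. If forks reach them later in cac1Δ, their chromatin will be younger at the same aligned time. It would look less well positioned even if it matured at exactly the wild-type rate. Your inputs could reveal a large timing shift, but samples five to twenty minutes apart would struggle to correct for it when much of the recovery may take only minutes.

I also wonder whether the label could create such a shift. EdU incorporation can stress yeast, and cells lacking CAF-1 are more sensitive to several kinds of DNA damage, so the same 50 μM exposure may burden the mutant more. Much of the toxicity may come after the first S phase, which makes me unsure how large this risk is. However, your no-click controls also contain EdU, so they cannot show that this S phase is normal.

I am fairly confident that the current design could mix replication timing with positioning recovery. I recommend switching to a short EdU pulse, timed to the replication of your genes in each strain, followed by an excess thymidine chase with closely spaced early samples. Before booking, run one small pilot to confirm that the chase stops incorporation, and that DNA content profiles in each strain advance alike with and without the pulse. If both hold, I would go ahead with your planned replicates and controls.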